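Seeing a peptide 26 Da too heavy, a hurried analyst might announce a biological modification. It can instead come from triethylamine used to adjust the pH, whose trace acetaldehyde condenses with the amino terminus. Repeating the preparation reproduces the peak, because the procedure itself makes the molecule. Any preparative side reaction can be just as repeatable.

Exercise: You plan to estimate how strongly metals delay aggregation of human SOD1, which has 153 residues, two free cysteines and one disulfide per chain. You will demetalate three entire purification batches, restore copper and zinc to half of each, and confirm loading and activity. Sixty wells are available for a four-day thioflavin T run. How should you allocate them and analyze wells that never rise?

Solution: Every metalated replicate shares one chemical treatment, so any unintended product will recur in them all. Copper stands in for the contaminated base, and cysteine for the amino terminus. Replication could give you a precise overestimate of protection.

Restoring metals can oxidize SOD1's cysteines irreversibly without spoiling loading or activity. This probably explains why such protein can stay unaggregated where cell-metalated protein aggregates.

Therefore, reserve part of each batch before demetalation, and strip part of each reconstituted sample again. Allocate five wells per batch to each of four forms: as-isolated, apo, reconstituted and re-stripped. Measure their metals, and count thiols with maleimide-PEG beforehand. Record flat wells as showing no rise within 96 hours. Interpret those from reconstituted protein as metal protection only if thiols persist and re-stripped protein aggregates. Failing that, estimate the effect from as-isolated versus apo wells, quoting the occupancy.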